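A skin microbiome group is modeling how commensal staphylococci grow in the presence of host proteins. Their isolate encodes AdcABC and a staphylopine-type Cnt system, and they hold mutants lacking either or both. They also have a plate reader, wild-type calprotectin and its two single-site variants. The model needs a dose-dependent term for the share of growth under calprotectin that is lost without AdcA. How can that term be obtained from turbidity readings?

Begin with one well. Its reading is approximately B + G × R, where B is the blank, G is that strain's growth without protein, and R is the fraction retained under treatment.

1. Isolate R. Subtracting the blank and dividing gives R = (OD with protein − B)/(OD without − B).

2. Account for inhibition of the parent. The share lost through the deletion is d = 1 − R(mutant)/R(parent).

3. Ask what controls d. It measures how far the remaining uptake routes fail to cover for AdcA, so anything that weakens Cnt can raise it.

4. Choose the protein accordingly, which is the decisive step. One calprotectin site binds zinc, and the other binds zinc, manganese or ferrous iron. Disabling the second halves zinc capacity but also releases metals that appear to interfere with metallophore uptake of zinc. Thus d can be substantial with the zinc-only variant while near zero with wild type. Only wild-type values belong in this model.

5. Fix the background, since it also affects d. Start with 38% tryptic soy broth in buffer, about 2 mM calcium, and 1 µM each of added zinc and manganese. Surplus manganese could bring the interference back.

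6. Evaluate d at doses ranging from no effect on the parent to strong inhibition, keeping each protein's values separate.

7. If d is near zero, examine the cnt and double mutants. A double mutant weaker than both singles indicates overlapping functions.

8. With spare protein, compare the two variants at equal concentration. Their nominal zinc capacities match, so a defect unique to the zinc-only form implicates the released metals.

9. Test that explanation by titrating manganese and iron separately at constant zinc and protein, watching whether d rises.

These checks matter because the pattern rests on narrow evidence from S. aureus. The responsible metal is unidentified, and added metals may harm zinc-starved cells in other ways.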